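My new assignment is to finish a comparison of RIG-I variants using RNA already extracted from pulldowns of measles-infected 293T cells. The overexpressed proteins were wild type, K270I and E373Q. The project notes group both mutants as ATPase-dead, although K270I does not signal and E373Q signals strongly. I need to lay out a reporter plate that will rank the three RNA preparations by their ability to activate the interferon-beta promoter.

I should separate those two defects first. K270I is impaired in ATP binding, and its RNA should stimulate about as well as wild type's. E373Q binds ATP without hydrolyzing it, and its RNA should be essentially inactive. Host RNA that it cannot shed apparently takes the place of viral ligand, so the drop should greatly exceed a two- or threefold dilution. Its strong signaling is no reassurance, since it responds to host RNA that my reporter cells ignore.

The plate therefore needs a well-defined floor. I will request irrelevant-protein and RNA-binding-mutant pulldowns from infected cells, load everything at 250 ng per well in a 24-well format, and include serial wild-type dilutions. For each mutant, I will multiply background-corrected relative activity per mass by relative RNA yield per protein. Products well below one mean missing stimulatory RNA, and undetectable signals get upper bounds.

This expectation rests on limited ISRE evidence, so I cannot promise a fold change. Before blaming competition, I will compare viral RNA and 28S enrichment between inputs and pulldowns, and test mixed samples for inhibition.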